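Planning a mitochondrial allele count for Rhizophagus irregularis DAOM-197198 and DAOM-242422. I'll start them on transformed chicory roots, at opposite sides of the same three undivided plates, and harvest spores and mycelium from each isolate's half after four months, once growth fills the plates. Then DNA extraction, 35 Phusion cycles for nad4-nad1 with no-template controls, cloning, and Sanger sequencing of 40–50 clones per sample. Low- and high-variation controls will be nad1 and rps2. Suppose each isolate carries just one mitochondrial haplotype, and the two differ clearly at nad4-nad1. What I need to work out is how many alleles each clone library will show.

Let's follow a hypha from one side of the plate. It colonises a root, draws carbon from it and sends runners out through the gel, advancing very roughly a millimetre or more a day. The midline is only a few centimetres away, and nothing stops it there. The chicory roots cross too, carrying fungus with them. By the time growth fills the plate at four months, each isolate has probably had weeks to spread and sporulate in the other's half.

Where the two meet, they may also fuse and exchange mitochondria, producing spores with both haplotypes. How often that happens depends on their compatibility, but we don't need fusion to get a mixed library. Intermingled hyphae and spores go into the same extraction tube, and both templates amplify. With 45 clones, we have about a 99% chance of seeing a haplotype making up 10% of the product, and about 90% for one at 5%. Those are modest levels of intrusion for a full, undivided plate. The no-template controls would stay clean, and nad1 could look uniform simply because it is conserved.

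We should also consider variants made during PCR. Phusion might put an error in roughly one or a few percent of kilobase-length clones, giving an occasional singleton that is easily distinguished from the other isolate's haplotype. With two templates present, 35 cycles could also generate a few chimeras.

So we should expect most libraries to show two real alleles, the resident one usually dominant and the neighbour's at a variable frequency, perhaps with a few artefactual variants. That would not demonstrate heteroplasmy in either original isolate. To get the one allele per library that each isolate truly carries, we should grow them on separate plates, keeping shared plates only as a deliberate mixing experiment.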